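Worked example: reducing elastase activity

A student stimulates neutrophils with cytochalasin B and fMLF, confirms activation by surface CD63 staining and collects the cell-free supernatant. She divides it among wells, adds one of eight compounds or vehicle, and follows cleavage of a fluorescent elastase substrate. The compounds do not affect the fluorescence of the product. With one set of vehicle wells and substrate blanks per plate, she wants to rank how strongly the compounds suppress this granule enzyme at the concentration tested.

These readings arise as elastase already in the liquid cleaves its substrate. When compounds act on living neutrophils, they can shift resting CD63 and affect the marker differently from secretion, so ranking release requires cargo measurements and separate unstimulated baselines. Here the compounds were added after the cells were removed. Every well began with the same secreted material, and CD63 merely confirmed activation.

Shared controls are therefore appropriate. Using initial rates, calculate percent inhibition as 100 × [1 − (compound − blank) / (vehicle − blank)], average independent repeats and rank the compounds.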